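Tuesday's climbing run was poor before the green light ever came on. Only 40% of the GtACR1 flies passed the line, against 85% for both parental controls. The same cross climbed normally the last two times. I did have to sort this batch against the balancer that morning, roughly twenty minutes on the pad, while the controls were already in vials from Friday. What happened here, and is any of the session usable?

It was most likely the CO2. Twenty minutes on the pad can impair climbing for many hours, sometimes a day or more, and only your experimental flies got it that morning. With two normal runs behind you, there's little reason to suspect the cross.

I wouldn't use Tuesday to measure silencing, because genotype and anesthesia are confounded. Even comparing the same flies before and during green light is only a qualitative check, since they started out impaired. The parental data still tell you whether the light itself affects climbing. Keep the record and note why you excluded the session.

If you still have the flies, give them two or three days on fresh retinal food in the dark and retest alongside the controls. A return to about 85% would largely settle it. If they stay poor, try a fresh batch sorted without CO2. Only if those also fail would I look for stray light activating GtACR1, using siblings raised without retinal for comparison.

Next time, sort all genotypes on the same day, in small lots that spend under five minutes on the pad, and allow 48 hours of recovery. Match age and sex, and let them settle in the climbing vials for 15 to 30 minutes. Set a baseline cutoff beforehand, such as 70% passing, so you can postpone a bad run early.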